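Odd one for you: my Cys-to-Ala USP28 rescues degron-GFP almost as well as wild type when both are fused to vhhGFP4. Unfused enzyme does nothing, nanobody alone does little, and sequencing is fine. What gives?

My best bet is that your tether is too tight. A DUB held on GFP by vhhGFP4 can block degradation without catalysis, well beyond what nanobody alone does. The mechanism is uncertain, but the enzyme may hold on to chains on the reporter and shield them from extension or proteasomal recognition. Cys-to-Ala could add to this by increasing affinity for ubiquitin.

Put R35Q into the nanobody in your active, dead and nanobody-only constructs. Numbering varies, so find the arginine just before the conserved framework 2 tryptophan. Weaker binding should remove most passive protection while still recruiting enough enzyme to deubiquitinate. If the dead fusion stays bright, try E103Q instead, but don't combine them, or you risk losing recruitment. Once active and dead separate, confirm that a USP28 inhibitor such as FT206 lowers GFP. With your current tether, even a potent inhibitor could look inactive.

Titrate the plasmids over a 30-fold range in the same experiment and compare at matched expression. A catalytic fusion should keep working at lower levels than one that has to occupy every reporter, so overexpression may be hiding a real difference. Confirm by blot, since vhhGFP4 binding can brighten GFP.

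If the dead fusion still rescues, consider a steric effect. USP28 is large and dimerises, so it could mask the degron, obstruct the E3 or hinder unfolding in a way the small nanobody cannot. If your construct retains the dimerisation region, it could also recruit active endogenous USP28.

To distinguish these, compare your two fusions with a Cys-to-Arg version, which in USPs generally blocks ubiquitin binding as well as catalysis, and with the nanobody fused to a bulky inert protein such as MBP. If neither new construct rescues, ubiquitin binding is the likely answer, though your active fusion could still be shielding too. If the inert fusion rescues, bulk is enough. If Arg rescues but the inert fusion doesn't, deplete endogenous USP28 with an siRNA that spares your construct. Loss of rescue then implicates the endogenous partner, while persistence suggests a USP28-specific steric or scaffolding effect.

For direct evidence, treat with 10 µM MG132 for four hours, lyse under denaturing conditions, dilute, pull down with an anti-GFP antibody and blot for ubiquitin. Wild type should strip the reporter, whereas a shielding mutant should leave it ubiquitinated. If the two remain indistinguishable, try another catalytic domain, such as USP21, on the weakened nanobody before attributing the rescue to deubiquitination.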